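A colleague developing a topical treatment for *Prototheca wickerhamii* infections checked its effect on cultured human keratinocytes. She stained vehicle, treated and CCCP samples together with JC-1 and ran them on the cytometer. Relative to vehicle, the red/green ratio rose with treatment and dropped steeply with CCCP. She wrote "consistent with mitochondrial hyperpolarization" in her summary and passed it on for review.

The usual approach reads a higher ratio as higher potential, and its flaw is that this fails wherever a depolarizing control does not lower the ratio. That can happen when *P. wickerhamii* itself is stained, as CCCP may push its ratio upward. Here, however, the dye was in human keratinocytes, and CCCP lowered their ratio as it should. The organism her treatment targets has no bearing on that measurement. Her wording can stand, and she should report the background-corrected ratio as a fold change over vehicle, with CCCP shown beside it.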